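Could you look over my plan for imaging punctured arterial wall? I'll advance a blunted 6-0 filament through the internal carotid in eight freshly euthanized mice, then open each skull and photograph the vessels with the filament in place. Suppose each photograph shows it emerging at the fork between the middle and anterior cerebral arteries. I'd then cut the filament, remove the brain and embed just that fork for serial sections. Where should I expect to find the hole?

Expect it at the fork. A small bifurcation block can miss the tear when nobody has seen the exit, because a blindly advanced filament can pierce the proximal intracranial carotid or the proximal anterior cerebral artery. Your photographs would show the exit directly in each animal you intend to section, so its location is already settled. Use each photograph to orient the matching specimen, and leave a little wall around the puncture so that trimming doesn't damage its edges. Go ahead and embed and section the bifurcations as planned.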